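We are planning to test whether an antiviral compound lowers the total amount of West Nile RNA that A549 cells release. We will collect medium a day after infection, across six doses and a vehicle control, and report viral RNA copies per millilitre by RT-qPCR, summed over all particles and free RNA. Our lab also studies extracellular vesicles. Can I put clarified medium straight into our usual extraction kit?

Yes, extract the clarified medium directly, as you normally would. Your endpoint is all the viral RNA released, so it makes no difference which particle carries it.

Extra treatment is needed when someone precipitates vesicles from infected medium to study their cargo, because viral RNA in the pellet can be wrongly assigned to the vesicles. For that purpose, heating at 56°C for 30 minutes with 1 U/mL RNase A clears detectable viral RNA from A549 preparations of at least one West Nile strain, which heat alone does not. You are making no claim about cargo, and the digestion would destroy RNA that you mean to count.

Take equal volumes from every well and lyse them under your approved containment procedure. Add an extraction control at lysis, run RT-qPCR against a standard curve, and convert to copies per millilitre. Measure cell viability alongside, so that toxicity is not taken for antiviral activity. Go ahead with untreated medium and your usual kit, and plot each dose relative to the vehicle control.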